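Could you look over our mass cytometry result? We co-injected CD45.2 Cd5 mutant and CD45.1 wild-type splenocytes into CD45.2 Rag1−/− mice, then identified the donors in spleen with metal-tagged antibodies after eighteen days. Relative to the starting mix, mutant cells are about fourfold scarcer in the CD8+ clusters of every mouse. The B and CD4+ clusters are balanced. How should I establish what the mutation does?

A quick write-up would blame the mutation for a pattern that two wild-type donors can produce. In CD45.2 Rag1−/− recipients, CD45.1 CD8+ T cells can gain a two- to tenfold lead while B and CD4+ cells remain level. The difference lies in the cells recovered, so metal tags will register it just as fluorescent ones do. Your balanced clusters cannot exclude it, and neither can agreement among mice, since the bias also repeats.

1. Repeat the transfer with two groups side by side. Give one your mutant mixture and the other wild-type CD45.2 cells, ideally from the mutant's littermates, mixed with the same CD45.1 preparation. Match hosts, sex, cell dose and collection day. This step matters most, so include both groups every time.
2. Merge clusters into CD8+, CD4+ and B lineages, and measure each lineage's CD45.2/CD45.1 ratio in both inocula and every spleen.
3. Compute L = log2(spleen ratio/inoculum ratio) for each mouse and lineage. Your fourfold deficit is −2, within the range of roughly −1 to −3.3 that background alone can give.
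4. Subtract the control group's mean L from the mutant group's, which assumes that background and mutation act multiplicatively. Report a confidence interval, blocking by experiment.
5. Choose group sizes from the scatter in your controls. Do not borrow a correction factor, because the bias varies and the evidence for it is narrow. A change to CD45.1 hosts is not a proven remedy either.
6. Check that the effect follows genotype when the markers are reversed. You could instead put donors with the same marker into separate hosts, although that may miss a defect requiring competition.
7. Obtain absolute counts and measure division and death before describing a change in expansion.

For now, say that the CD8+ skew is confounded with congenic background and that the other lineages show no detectable effect in this assay.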